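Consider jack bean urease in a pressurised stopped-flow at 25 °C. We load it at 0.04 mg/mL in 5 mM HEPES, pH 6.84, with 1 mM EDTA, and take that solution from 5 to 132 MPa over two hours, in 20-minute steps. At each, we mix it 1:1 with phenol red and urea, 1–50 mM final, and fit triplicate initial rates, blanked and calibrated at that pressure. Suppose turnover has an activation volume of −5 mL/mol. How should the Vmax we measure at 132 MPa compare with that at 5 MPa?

Let's follow a urease molecule through the run. It waits without substrate at 25 °C and near-neutral pH, with EDTA scavenging the trace metals that would attack its thiols, while its own nickel stays tightly buried. Every 20 minutes the pressure rises, so the molecules we measure last have waited longest and been squeezed hardest.

Could they have died along the way? We would need to lose about 23% of the activity to cancel the expected acceleration. But urease is a robust enzyme, irreversible pressure inactivation of such proteins at room temperature generally takes several hundred MPa, and ours spends only the last step at 132 MPa. A loss that large is unlikely, and a final shot back at 5 MPa would reveal it.

Our molecule then meets urea, at 50 mM at most, far too little to unfold it. Might it feel a different pH? Pressure shifts HEPES by only roughly 0.1 unit, which matters little near the enzyme's broad optimum. Initial rates limit the alkalinisation from ammonia, and calibration at each pressure handles the dye's response.

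So we should be measuring essentially the same active enzyme throughout. The ratio is exp(−ΔV‡ΔP/RT), where 5 mL/mol times 127 MPa gives 635 J/mol and RT is 2,479 J/mol. Vmax at 132 MPa should be about 1.29 times that at 5 MPa, or roughly 30% higher.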